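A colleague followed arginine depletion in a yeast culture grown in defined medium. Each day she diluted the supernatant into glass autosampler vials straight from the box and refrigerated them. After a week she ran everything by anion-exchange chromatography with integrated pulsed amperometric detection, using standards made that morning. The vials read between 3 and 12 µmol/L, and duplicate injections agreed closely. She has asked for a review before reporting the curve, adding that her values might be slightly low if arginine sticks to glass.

Readings like these arise from everything that leaves the column alongside arginine, which is barely retained. Unwashed glass gives a peak at that position even with pure water, and it grows during storage. Her values are therefore more likely high than low. Fresh standards cannot cancel the growth, and duplicate injections share the same error.

Expect roughly half a µmol/L of false arginine in fresh vials and 2 to 3 µmol/L after a refrigerated week. Those sizes rest on limited evidence and the substance is unidentified, so she should measure her own vials.

She should fill several from the same box with pure water and inject them fresh and at intervals up to a week. Converting each peak to apparent arginine gives b. At true in-vial concentration C, the bias is about 100 × b/C percent, so staying below 5% requires C above 20b. Her samples probably fail that test.

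I recommend repeating the series with samples, standards, and blanks in polypropylene, and checking the uninoculated medium alone and spiked.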